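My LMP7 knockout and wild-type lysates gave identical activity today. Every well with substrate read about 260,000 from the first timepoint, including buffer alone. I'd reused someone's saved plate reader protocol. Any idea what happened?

The detector was almost certainly saturated because the saved gain was too high. About 260,000 is the ceiling on some readers, and even uncleaved substrate fluoresces enough to reach it, so this run says nothing about LMP7.

Check that the protocol uses about 380 nm excitation and 460 nm emission, since shorter wavelengths pick up intact substrate. Then lower the gain until free AMC at your highest expected product concentration, or a well-developed wild-type reaction, reads about 70% of maximum. If the blank still rivals the lysates, the substrate has probably hydrolysed, so try a fresh aliquot.

Repeat with fresh reactions at that fixed gain and compare initial slopes. If you're using LLVY, β5 can cover for the knockout, and whether activity falls, holds or rises varies between preparations, so check the loss with an LMP7 blot. Ac-ANW-AMC will also distinguish the genotypes better than LLVY.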